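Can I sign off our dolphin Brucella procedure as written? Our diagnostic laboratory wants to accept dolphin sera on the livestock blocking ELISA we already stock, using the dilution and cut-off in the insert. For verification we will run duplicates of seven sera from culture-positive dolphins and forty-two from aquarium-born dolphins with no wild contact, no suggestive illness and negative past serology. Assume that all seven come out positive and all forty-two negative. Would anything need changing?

No, on those results you could leave everything as it is.

The time to change is when a livestock dilution makes uninfected dolphins look positive. That happens with INgezim Brucella Compac 2.0 at its 40% cut-off, where something like one in four zoo dolphins believed clear of brucellosis reacts at 1:5, and one in fifteen at 1:10. The remedy with that kit is 1:20, which gets rid of the unwanted reactions while still picking up culture-positive striped dolphins.

Your verification is just the sort of check that exposes such a problem. You have enough negatives, their histories are the right ones, and your positives are backed by culture. Under your assumption, every one of them lands on the correct side of the cut-off at the recommended dilution. Extra dilution would have no false positives to clear, and it could weaken a real reaction.

File the reference results with your verification record, and sign off the procedure with the insert's dilution and cut-off.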